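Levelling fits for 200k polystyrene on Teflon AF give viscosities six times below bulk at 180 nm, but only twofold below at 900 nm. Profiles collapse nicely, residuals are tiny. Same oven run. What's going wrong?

The polystyrene is almost certainly slipping on the Teflon AF, and a no-slip fit reads the extra flow as low viscosity.

With a slip length b and thickness h, the apparent viscosity is the true value divided by (1 + 3b/h). Sixfold at 180 nm gives b = 300 nm, and twofold at 900 nm also gives 300 nm. One slip length therefore explains both results with the bulk viscosity unchanged. It is also the expected size: in slow levelling on this surface, b plateaus near 300 to 350 nm above roughly 100 kg/mol, probably because a few adsorbed chains limit the sliding. The good collapse doesn't argue against this, because moderate slip preserves the quarter-power broadening and barely changes the profile shape.

An oven error would shift both samples by the same factor, and these films are far too thick for confinement to matter.

- To confirm it, anneal the same steps on bare silicon alongside the coated ones. Both thicknesses should give about the bulk value there, and silicon is the simplest fix if you only want viscosity.
- To keep your data, refit both sets together with h³ replaced by h³ + 3bh², sharing one viscosity and one slip length. Once you have the silicon viscosity, fix it and fit only b. Treat b as approximate, since it exceeds the thinner film's thickness and stretches the weak-slip model.
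- To test that fit, add a 450 nm sample, which should come out threefold low. Inverse apparent viscosity plotted against 1/h should be linear, with the intercept giving the inverse of the true viscosity.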